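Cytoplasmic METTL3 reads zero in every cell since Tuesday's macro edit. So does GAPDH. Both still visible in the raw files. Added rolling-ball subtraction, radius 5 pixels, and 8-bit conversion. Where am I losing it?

My bet is the rolling ball. A 5 pixel radius treats anything much wider than about 10 pixels as background, which removes diffuse cytoplasm in both channels. The 8-bit conversion can then round what remains to zero.

Run each new step alone on a copy of one raw image, measuring the same cytoplasmic region.

- If subtraction erases it, subtract the mean of a cell-free area instead. For uneven background, use a radius larger than a cell, often 100 to 200 pixels.
- If conversion erases it, display scaling is crushing the dim values.
- If neither does, overlay the cytoplasmic mask, since an old 16-bit threshold may now select nothing.

Measure at the original bit depth, use processed duplicates only for masks, and rerun everything since Tuesday.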